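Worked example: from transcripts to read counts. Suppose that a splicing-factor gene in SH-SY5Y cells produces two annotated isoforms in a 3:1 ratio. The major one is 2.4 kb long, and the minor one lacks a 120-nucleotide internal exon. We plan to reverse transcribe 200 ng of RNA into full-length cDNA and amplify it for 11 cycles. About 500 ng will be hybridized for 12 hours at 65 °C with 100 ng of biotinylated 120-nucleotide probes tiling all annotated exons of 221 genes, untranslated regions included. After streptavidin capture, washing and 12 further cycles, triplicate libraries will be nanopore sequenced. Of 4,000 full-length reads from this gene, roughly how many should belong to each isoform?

We expect roughly 3,000 reads from the major isoform and 1,000 from the minor one.

Could the missing exon bias recovery? The isoforms are 2.40 and 2.28 kb long, a difference of only 5%, so they should be reverse transcribed, amplified and sequenced with similar efficiency. Even over 23 cycles, any advantage to the shorter molecule should be modest. They offer about 20 and 19 probe sites, respectively, and only a few bound probes are needed for capture, so losing one hardly matters. Full-length sequencing gives one read per molecule, so no length correction is needed. The 3:1 ratio therefore carries through, with a sampling standard deviation of about 27 reads.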